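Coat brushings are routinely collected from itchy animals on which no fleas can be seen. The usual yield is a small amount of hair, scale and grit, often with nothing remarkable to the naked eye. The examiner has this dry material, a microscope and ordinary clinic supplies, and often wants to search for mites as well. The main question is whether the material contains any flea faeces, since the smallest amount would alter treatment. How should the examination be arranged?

Start with what must happen for a positive result. A particle has to be in the portion examined, and the examiner has to notice it.

Suppose that each particle is noticed independently with probability p. With n particles present, the chance of missing them all is (1 − p)ⁿ. When n is large, this is small for any reasonable test. When n is one or two, the result depends heavily on p, so the choice of test matters mainly for traces.

Magnification might seem to guarantee a high p, but a fragment in oil remains one speck among many. Flea faeces are largely dried blood, which water spreads into a conspicuous halo. That probably explains why wet paper detects light contamination more often in dogs, where a slide can miss nearly half of the detectable positives.

Oil is still needed for mites, and one portion cannot undergo both treatments. We therefore proceed as follows.

1. Brush a dog's whole body vigorously with the fingertips over a clean surface, or flea-comb a cat.
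2. Discard hair and bloody crusts, and halve the dry debris, however clean it looks.
3. Scatter half on white blotting paper, add three drops of water and allow ten minutes' drying.
4. Meanwhile, mount the rest in liquid paraffin. Scan the entire coverslip in rows at ×40 total magnification, with moderate light and the condenser down, for dark red round or comma-shaped particles, mites and eggs.
5. Tap the paper from behind and inspect it for reddish halos.
6. Accept one halo or one characteristic particle as positive, because scarce particles divide unevenly. Report "not detected" only if both halves are negative.

Other blood also stains, so inspect the skin after a paper-only positive. Resample for mites if they are still suspected after a negative slide. The evidence is limited and does not establish true sensitivity, but recording both results will show your own relative yield.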